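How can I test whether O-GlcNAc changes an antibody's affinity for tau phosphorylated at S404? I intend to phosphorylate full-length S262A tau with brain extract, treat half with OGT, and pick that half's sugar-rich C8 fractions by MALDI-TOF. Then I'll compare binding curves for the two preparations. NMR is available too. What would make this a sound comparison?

Glycosylate first, enrich on C8, recycle the poor fractions through OGT and the column, and only then add extract, with okadaic acid and 10 µM PUGNAc. C8 enriches unphosphorylated tau's glycosylated forms, but limited evidence shows no MALDI-detectable enrichment once phosphate is present.

In this order, total phosphate changes little, yet sugar at S400 cuts S404 phosphorylation by nearly a third. Weaker binding could therefore simply reflect less epitope. Measure both sites by NMR in both preparations, and account for S404 occupancy before comparing affinities.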